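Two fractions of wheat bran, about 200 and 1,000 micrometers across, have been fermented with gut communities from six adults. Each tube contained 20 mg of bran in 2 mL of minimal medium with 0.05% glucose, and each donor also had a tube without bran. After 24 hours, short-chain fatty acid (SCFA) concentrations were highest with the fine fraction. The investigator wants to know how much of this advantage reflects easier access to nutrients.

Start with what milling changes. It exposes nutrients, but it also creates more particles and more surface, which may offer attachment sites or separate niches. Within a donor, we can therefore write:

Fine-minus-coarse difference ≈ access effect + physical effect.

One measurement cannot determine two unknowns. The bran-free tube does not help, since it removes food and particles together.

A second measurement must come from particles without food value. These can raise SCFA modestly, with fine beads above coarse and coarse above none. Prepare 200 and 1,000 micrometer glass beads at several masses between 0 and 500 mg per tube. A physical effect should strengthen with mass and weaken with diameter.

Next, acid has to be made from carbon. Beads in starved cultures would seem to do nothing, so bead tubes and particle-free controls must receive the same sugar. Use 5% glucose, where neither the excess nor acidification necessarily erases the difference by 24 hours. Add a series whose glucose gives about the bran's yield.

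Donor differences can obscure a modest effect. Hence, inoculate all conditions at 1% from overnight cultures of the same six donors, incubate anaerobically at 37°C for 24 hours, and fit SCFA ~ bead size + bead mass + (1 | donor).

The two measurements now need a common scale. A sphere's area divided by its volume is 6 / diameter, and volume is mass / density, so total area = 6 × mass / (density × diameter). Choose bead loads with areas resembling those of the bran fractions, which a 500 mg load cannot be assumed to do. Subtract their fine-minus-coarse difference from the bran's. The remainder estimates access only roughly, because shape, surface chemistry and carbon supply differ.

Finally, alkali leaching also scales with glass area. Wash the beads, read pH in sterile and inoculated tubes, and repeat with another material.

The mechanism is unproven, and the matching and leaching checks are untested precautions. Reports from different labs conflict, so let your own bead series establish whether the physical term matters.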